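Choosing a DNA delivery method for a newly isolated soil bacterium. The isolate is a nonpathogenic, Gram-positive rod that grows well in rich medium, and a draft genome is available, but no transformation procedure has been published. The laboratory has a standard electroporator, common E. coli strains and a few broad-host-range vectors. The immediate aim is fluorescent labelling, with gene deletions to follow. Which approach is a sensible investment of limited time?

Give electroporation about two weeks, with conjugation from E. coli as the fallback. If the genome places the isolate in Bacillus or a close relative with intact competence genes, also try natural transformation, which makes deletions easy.

1. Use the genome to identify the closest transformable relative and borrow its protocol. Test antibiotic sensitivity before choosing a marker.
2. Check the vectors, because many broad-host-range plasmids, including pBBR1 and RK2 types, are intended for Gram-negatives. Try pWV01 or pAMβ1 derivatives for Firmicutes, or a replicon from a related genus for actinobacteria.
3. Grow cells to early exponential phase with 0.5 M sorbitol, comparing 0, 1 and 2% glycine. Wash four times in cold 0.5 M sorbitol with 10% glycerol and concentrate a hundredfold.
4. Pulse with 0.5 µg DNA at 12 to 20 kV/cm, 25 µF and 200 Ω, then recover for three hours in sorbitol medium. Compare plasmid from ordinary and dam/dcm-deficient E. coli, since restriction is a common barrier. Include survival and no-DNA controls.
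5. If cells survive but never transform, try overnight filter matings with an oriT shuttle vector and a donor such as S17-1, counterselecting with polymyxin B if the isolate tolerates it.

Confirm transformants by PCR, then express GFP from a strong native promoter. For deletions, a temperature-sensitive replicon is particularly useful because it needs only one transformant.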